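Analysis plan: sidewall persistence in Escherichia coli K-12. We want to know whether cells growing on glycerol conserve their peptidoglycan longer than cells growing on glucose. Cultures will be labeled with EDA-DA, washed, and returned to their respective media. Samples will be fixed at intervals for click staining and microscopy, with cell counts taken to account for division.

Pair each drug-free chase with one in which incorporation is blocked, and test for reusable label before comparing the media. In replicating Chlamydia trachomatis L2 within cycloheximide-treated mouse fibroblasts, EDA-DA signal is gone within an hour of MreB inhibition and reappears after washout with no added probe. Steady signal there cannot establish stability. Whether E. coli, with its complete wall, behaves similarly needs checking.

In each medium, first find an A22 dose that promptly blocks labeling, and use it as a block only if that succeeds. Chase for one hour with and without drug, comparing total signal per cell corrected for division. Wash additional inhibited samples and fix them after 30 and 60 minutes without drug or probe.

A rise demonstrates stored or recycled label, though not fast turnover. No rise is inconclusive alone, since label may have escaped or synthesis may still be stalled, so confirm restart with fresh probe.

Record any drug-dependent drop as loss under MreB inhibition, because A22 may itself induce degradation. Accept the ordinary chase over intervals where it matches a verified blocked chase. Otherwise, compare the carbon sources in terms of net retention.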